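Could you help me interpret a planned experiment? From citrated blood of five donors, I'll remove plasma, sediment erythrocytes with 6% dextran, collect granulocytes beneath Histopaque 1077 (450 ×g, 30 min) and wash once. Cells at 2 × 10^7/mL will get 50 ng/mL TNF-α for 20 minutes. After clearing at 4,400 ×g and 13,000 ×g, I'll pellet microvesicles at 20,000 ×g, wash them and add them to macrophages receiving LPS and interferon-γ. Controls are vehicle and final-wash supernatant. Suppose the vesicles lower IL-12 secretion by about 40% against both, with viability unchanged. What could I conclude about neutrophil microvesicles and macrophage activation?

I first ask what the vesicle-treated macrophages receive that neither control supplies. The final-wash supernatant should match leftover soluble TNF-α and released mediators reasonably well, but anything that pellets appears only in the vesicle arm, so vesicles from other cells would not cancel.

Monocytes are the obvious candidate, since they shed vesicles and respond to TNF-α. However, they stay at the Histopaque 1077 interface while granulocytes pass through. With the interface removed cleanly, I would roughly expect a percent or so at most. To dominate the preparation, each would have to shed around a hundred times more material, or far more potent material, than a stimulated neutrophil in just 20 minutes. That seems unlikely.

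Erythrocytes will be more numerous because there is no lysis step, but fresh ones shed little during a brief incubation, and TNF-α is not a strong trigger for them. Platelets mostly leave with the plasma or stay above the gradient, and eosinophils are normally a small minority. The clearing spins remove intact cells, so I expect predominantly neutrophil material.

Could TNF-α travel on the vesicles and escape the wash control? A little could remain bound to receptors, but most is discarded with the supernatants. That trace would have to cut IL-12 substantially in macrophages already making their own TNF-α in response to LPS, which I find implausible.

I would therefore conclude that washed microvesicle preparations from TNF-α-stimulated granulocytes, most likely through their neutrophil vesicles, reduce IL-12 secretion by about 40% in LPS/interferon-γ-activated macrophages, and that neither cell death nor soluble carryover explains it. A cytospin would document the source purity. This supports damping of one important arm of activation. Claiming broader suppression would need other cytokines, and claiming that TNF-α confers the activity would need vesicles from unstimulated cells.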